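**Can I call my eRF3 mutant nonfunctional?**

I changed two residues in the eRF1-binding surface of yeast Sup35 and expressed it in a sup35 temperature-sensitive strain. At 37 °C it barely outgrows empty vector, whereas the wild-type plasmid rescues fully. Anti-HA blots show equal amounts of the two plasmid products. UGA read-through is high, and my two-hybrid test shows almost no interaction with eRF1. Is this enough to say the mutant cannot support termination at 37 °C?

**Best answer**

Results like these come from cells that make two kinds of eRF3. Heat inactivates the chromosomal version, but it may linger and occupy eRF1. Plasmid-borne wild type competes well against it, while a weak binder loses, even if it would work adequately alone.

Neither equal expression nor empty vector excludes this, so you cannot yet claim an intrinsic defect, even at 37 °C. Your reporter shares the bias, and variants with no two-hybrid signal can still support good growth. The first step below matters most.

1. Remove the resident protein. Put the chromosomal gene under a doxycycline-repressible promoter, or shuffle your plasmids into a deletion strain.
2. Confirm its loss with an eRF3 blot that distinguishes it from the plasmid product. Anti-HA cannot see an untagged resident.
3. Test identical constructs in both hosts. Ideally, add a partly defective mutant that binds normally, which should score alike in each.
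4. Grow the new host at both 30 °C and 37 °C, so that you can recognize heat sensitivity of the mutant itself.
5. Repeat the reporter assay there. With dual luciferase, percent read-through is 100 × (firefly/Renilla for UGA)/(firefly/Renilla for a sense codon).
6. Compare hosts at 37 °C. Recovery confined to weak binders suggests competition, which you can test by re-expressing the temperature-sensitive protein. Any defect remaining after removal belongs to the mutant.

For proteins that form dimers or larger assemblies with themselves, recheck successful rescues too, because the resident can apparently cover defects through mixed assemblies.

Evidence for competition is qualitative and differs among labs, so measure the effect for your own mutant. Meanwhile, write that it "complements poorly in the temperature-sensitive background, possibly because of competition with resident eRF3."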